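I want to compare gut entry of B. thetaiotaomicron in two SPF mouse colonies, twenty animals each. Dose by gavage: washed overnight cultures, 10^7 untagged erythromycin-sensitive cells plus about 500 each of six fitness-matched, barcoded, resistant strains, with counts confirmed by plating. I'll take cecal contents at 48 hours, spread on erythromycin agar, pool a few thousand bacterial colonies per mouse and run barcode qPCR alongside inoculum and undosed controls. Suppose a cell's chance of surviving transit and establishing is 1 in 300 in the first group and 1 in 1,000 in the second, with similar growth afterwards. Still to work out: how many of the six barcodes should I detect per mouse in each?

The number of founders per barcode is approximately Poisson, so the chance that a barcode establishes is 1 − exp(−500p). At 1 in 300, there are 1.67 founders on average, giving 81%. At 1 in 1,000, there are 0.5, giving 39%.

Could a beneficial mutant displace established barcodes and mimic a tighter bottleneck? Forty-eight hours allows only a few dozen generations at most, and a mutant would start as one cell among the descendants of roughly 10,000 to 33,000 founders. Even a 10% advantage would enrich it only tens of times, far short of a sweep.

Detection is also comfortable. Erythromycin removes the untagged cells, leaving descendants of about ten or three tagged founders, so each surviving barcode should typically contribute hundreds of the pooled colonies or more.

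I should detect about five of the six barcodes per mouse in the first colony (mean 4.9, usually four to six) and two or three in the second (mean 2.4, usually one to four). Twenty mice per group will readily resolve that difference.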